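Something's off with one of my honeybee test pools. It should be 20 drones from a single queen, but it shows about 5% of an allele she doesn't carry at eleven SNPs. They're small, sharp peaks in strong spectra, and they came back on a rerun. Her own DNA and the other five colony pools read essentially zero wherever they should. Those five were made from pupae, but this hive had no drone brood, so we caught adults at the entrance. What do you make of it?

Your pool very probably contains a drone from another colony. Adult drones drift between hives readily, and because they are haploid, one outsider among 20 contributes 5% wherever he carries an allele the queen lacks. Sharp, repeatable peaks at the same level across eleven SNPs, with clean pupal pools, fit that very well.

To confirm it:

1. Check the SNPs where the queen is homozygous. One outsider should give either zero or about 5%, whereas several would usually give some near 10% too.
2. If you kept tissue or separate extracts, genotype all 20 individually. I'd expect one drone to carry all eleven foreign alleles.
3. Remake the pool from the other 19, and the peaks should disappear.

If all 20 match the queen, the next suspect is a little foreign DNA introduced during extraction or pooling, which would also survive a rerun. A fresh pool from new extracts should cure that.

If the bees were ground up together, leave this pool out of your background and threshold estimates, and replace it when the hive has drone pupae, or use another colony.

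The assay itself looks fine, and seems to be detecting one haploid genome in 20. You could turn that into a useful sensitivity control by deliberately pooling 19 pupae from one colony with one from another.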